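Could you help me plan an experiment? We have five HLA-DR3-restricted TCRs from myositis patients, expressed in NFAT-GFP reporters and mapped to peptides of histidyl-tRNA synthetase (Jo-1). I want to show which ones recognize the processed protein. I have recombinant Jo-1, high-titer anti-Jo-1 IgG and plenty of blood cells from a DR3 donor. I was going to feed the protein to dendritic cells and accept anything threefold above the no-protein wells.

That cutoff could reject a truly autoreactive TCR. Your dendritic cells make Jo-1, and if they present it, the no-protein wells already contain antigen.

Make two main changes. Put anti-HLA-DR or isotype, at 10 µg/mL, on unloaded as well as loaded presenters. Also test that donor's monocytes, where a lower baseline may expose the response to added protein.

Preincubate Jo-1 with patient IgG for an hour (2 and 20 µg/mL final), and load dendritic cells during overnight LPS maturation. Coculture 50,000 reporters with 50,000 presenters overnight. Include reporters alone, free protein, patient IgG alone, protein with healthy IgG, peptide and an irrelevant TCR.

Using percent GFP-positive cells, subtract unloaded from loaded, then blocked unloaded from isotype-treated unloaded. Judge both against replicate noise and the irrelevant TCR. A blockable rise shows recognition of added protein. If the baseline is high and blockable, keep that TCR and assess it on monocytes.

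Nobody knows how common this is. Confirm an endogenous source with Jo-1 knockdown and other donors sharing only the restricting allele.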